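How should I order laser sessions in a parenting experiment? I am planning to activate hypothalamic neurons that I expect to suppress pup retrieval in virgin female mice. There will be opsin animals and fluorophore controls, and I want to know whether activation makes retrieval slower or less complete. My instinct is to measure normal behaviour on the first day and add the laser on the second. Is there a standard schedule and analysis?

Stimulate during each female's very first encounter with pups. One laser-off test beforehand can make a working manipulation look useless, because females that start that way stay parental under later stimulation. Probably that first meeting teaches them parenting which activation can no longer override. This is established for retrieval latency with perifornical urocortin-3 cell bodies, and may not hold for time spent parenting. For a different population it needs checking, though starting with stimulation is still your best bet.

Protect their inexperience from the outset. Get them used to the room and patch cord with no pups present. Don't offer practice pups or select good retrievers, as that may amount to a baseline too.

A schedule that works, without having been shown to be optimal, is ON, OFF, ON with around fifteen mice per group. Space sessions evenly, at least 24 hours apart, and give controls exactly the same sequence and illumination.

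For each test, set one or two pups aged one to four days across the home cage from the nest. In ON sessions, snout contact triggers a 2-second train of 20 ms blue pulses at 20 Hz, at 5 mW measured at the fibre tip. Take the pups out five minutes after the first contact, or straight away if one is bitten.

Score the number retrieved, the latency to retrieve and time in the nest with pups. A mouse that never retrieves contributes a censored latency. Expect controls to get better each time, and stimulated females to retrieve fewer pups, more slowly, in session three. There may be no overall group effect, so the test you want is the group-by-session interaction.

The OFF day is not a pre-stimulation baseline, and this design can't tell acute effects from cumulative ones. Let the fluorophore group tell you what normal behaviour looks like, and turn the laser on from day one.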